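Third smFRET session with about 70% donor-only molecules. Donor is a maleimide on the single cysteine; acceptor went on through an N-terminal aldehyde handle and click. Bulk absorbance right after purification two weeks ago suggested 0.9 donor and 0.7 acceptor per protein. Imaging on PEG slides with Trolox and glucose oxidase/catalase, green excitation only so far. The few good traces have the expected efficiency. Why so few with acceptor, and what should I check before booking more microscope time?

My best bets are that much of the acceptor is bleached or dark, or has come off in storage, followed by the 0.7 overstating what was attached. If that figure still held and labeling were independent, you'd expect about 30% donor-only. Green excitation alone can't distinguish missing acceptor, dead acceptor and very low FRET.

Start with your existing movies. If acceptor signal appears in the first frames and vanishes, or later fields look worse, suspect bleaching. Use fresh glucose oxidase/catalase, about 0.8% glucose and 2 mM Trolox, with at least 50 mM buffer near pH 8, and seal the chamber. Trolox needs partial oxidation to suppress blinking, so age it overnight. PCA/PCD is a good alternative if the buffer acidifies. With Cy5 or Alexa 647, remove TCEP and minimize thiols, since both induce dark states.

Next, retake the absorbance spectrum and run SDS-PAGE on an unheated sample, scanning both colors before staining, with the dye front still on the gel. A reduced acceptor-to-donor absorbance ratio means dye degradation. Acceptor at the front means free dye, either carried through purification or released in storage. Release is particularly plausible with a 2-PCA-type or hydrazone linkage after two weeks in solution. Even at 4 °C, 2-PCA-type conjugates can hold well or lose much of their label within days, depending on the protein and exact reagent. Intact mass helps locate the failure: handle without dye indicates incomplete click, while no handle indicates failed installation or reversal.

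For poor attachment, relabel with fresh reagents, purify by size exclusion and freeze single-use aliquots immediately. If you used copper, include THPTA and keep the reaction short, or switch to copper-free click to spare the dyes. If the linkage reverses, move to an oxime or sortase labeling, or screen a few other handles on this protein. Follow their intact masses over a week at storage and imaging temperatures, dialyzing so reattachment can't mask loss. If a second handle persists, even single labels may be misplaced, so map the site or change reagent.

If the acceptor is attached and fluorescent, book one short session with alternating green and red excitation, focusing in one field and recording in a fresh one, red first. Include a doubly labeled DNA control, which will also lose its acceptor if the buffer is at fault. Colocalized acceptor without FRET would indicate a real extended or surface-unfolded population, so check that in solution before discarding it.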